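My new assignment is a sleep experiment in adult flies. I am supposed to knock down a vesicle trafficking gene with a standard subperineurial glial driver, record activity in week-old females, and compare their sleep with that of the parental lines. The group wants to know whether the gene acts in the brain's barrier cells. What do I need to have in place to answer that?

The activity records will tell me whether sleep changes. For where the gene acts, all I have so far is the driver's customary name, and such names can leave cells out. In the hemispheres of fed, day-old larvae, the "subperineurial" line moody-GAL4 labels most subperineurial glia and also nearly half of neuropil glia. My bet is that an effector gets into both in those larvae. I can't carry their proportions over to adults, so I need a count of my own.

First, I'll cross our actual driver stock to UAS-histone-RFP, since nuclei are easier to count than overlapping membranes. I'll keep the offspring on the same food and at the same temperature as the sleep flies, and dissect week-old females.

Next, I'll stain for Repo and image about ten hemispheres through their full depth. With the red channel off, I'll give every Repo-positive nucleus a subtype from its position and morphology. Otherwise I'd be tempted to call a cell subperineurial just because it glows.

Then I'll turn the red channel on and work out two things. For each subtype, I'll divide the labeled nuclei by the total for that subtype. I'll also divide the labeled subperineurial nuclei by all labeled nuclei. A driver can cover the barrier beautifully and still score poorly on that second number.

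If labeling is confined to subperineurial glia, the usual name will do. If another subtype is substantially labeled, it becomes a suspect too, though the count can't tell me which one affects sleep. My first try at separating them would be a verified driver or GAL80 that spares the extra cells. A sleep change that survived would favor the barrier.

I'll set up the reporter cross first, and my conclusion will name every well-labeled population until an experiment tells them apart.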